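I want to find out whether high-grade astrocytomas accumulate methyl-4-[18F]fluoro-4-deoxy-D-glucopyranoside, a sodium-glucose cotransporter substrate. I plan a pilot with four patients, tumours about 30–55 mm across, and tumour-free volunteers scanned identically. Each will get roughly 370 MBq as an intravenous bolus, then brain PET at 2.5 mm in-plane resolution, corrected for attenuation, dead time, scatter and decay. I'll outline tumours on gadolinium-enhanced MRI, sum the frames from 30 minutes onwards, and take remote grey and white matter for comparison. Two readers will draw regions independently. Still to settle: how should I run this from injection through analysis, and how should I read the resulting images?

I need to ask what separates tumour from remote brain besides transporter activity. Blood volume comes to mind first, since these tumours are vascular. But if blood occupies roughly 5–10% of a tumour, circulating tracer contributes only that fraction of the whole-blood concentration. That could explain a faint blush, but not activity approaching that in the venous sinuses. It would also fall as blood clears, so I doubt it will dominate the late frames.

The blood–brain barrier is a larger difference. Unlike FDG, this tracer is a poor GLUT1 substrate and barely enters normal brain, whereas enhancing tumour has a leaky barrier. Neither remote tissue nor volunteers cancel that difference in access. Still, passive leakage into an extracellular space of roughly 20–40% should leave tumour below plasma concentration and eventually wash out. Sustained activity around or above the blood level would favour cellular retention.

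Partial-volume loss worries me little at 30–55 mm, except in thin enhancing rims, so I would exclude necrotic centres from the regions.

I would standardise fasting, record blood glucose, exclude SGLT inhibitor use and note steroid treatment. I would scan dynamically from injection to at least 60 minutes, starting with short frames, and take a blood curve from a large venous sinus, checked against a few late blood samples. After motion correction and MRI registration, I would sum from 30 minutes as planned and report SUVs, time–activity curves and ratios to grey matter, white matter and blood.

I expect nearly dark normal brain, visible venous sinuses and clearly delineated tumours. If tumour activity holds or rises while blood falls, I would read that as real accumulation beyond the blood pool, which answers the pilot's question. Attributing it specifically to sodium-glucose cotransport would take further evidence, such as inhibitor blockade supported by staining of resected tissue.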